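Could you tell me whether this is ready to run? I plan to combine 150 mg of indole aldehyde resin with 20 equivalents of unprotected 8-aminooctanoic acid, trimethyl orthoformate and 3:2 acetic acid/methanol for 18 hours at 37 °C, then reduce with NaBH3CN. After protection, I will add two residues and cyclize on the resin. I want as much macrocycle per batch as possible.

Ring closure is what usually makes people nervous, but a C8 linker with two residues is generally long enough. I would look earlier, where a reactive drying additive spends all night with both coupling partners. A substance chosen to react with water may find other targets in that time. Yours might deplete the amine or tie up the aldehyde as an acetal, leaving fewer chains to cyclize and a poor recovery that you could mistake for difficult closure.

The mechanism is uncertain, but in this system orthoformate gives around a third of the loading obtained with 3 Å molecular sieves. Make that one substitution before you start. The acid is no obstacle, and the amino acid can stay unprotected.

Dissolve it in 7.5 mL of glacial acetic acid, and add this to the resin with 5 g of sieve beads in 5 mL of anhydrous methanol. Incubate as planned, then pour the resin suspension off the sieves. Only then add 30 equivalents of NaBH3CN, and stir for 18 hours at room temperature, venting in a hood because hydrogen evolves and HCN can form.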